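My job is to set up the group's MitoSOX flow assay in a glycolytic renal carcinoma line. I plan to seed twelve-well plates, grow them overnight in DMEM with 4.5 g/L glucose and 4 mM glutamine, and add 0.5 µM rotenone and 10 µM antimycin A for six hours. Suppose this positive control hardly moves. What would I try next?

Apart from the drugs, these cells would want for nothing. Effects that depend on scarcity go unseen amid plenty, however sound the reagents. I remember that a bacterial protease directed into mitochondria of adenine-requiring yeast detectably destroys its targets only once adenine runs short. Nobody knows why, so that only tells me to look at the medium.

In mine, the candidate is glucose, which probably keeps ATP and antioxidant NADPH available when respiration stops. I could end up discarding good dye over a flat histogram.

What is known for glycolytic cancer cells is that the signal can stay weak in glucose even at 100 µM antimycin, so escalation is unpromising. Removing glucose does little alone, but together with the inhibitors it can raise fluorescence sharply. Other groups' findings are mixed, so I need to test my line.

I would rinse twice with warm PBS and set up vehicle and inhibitor wells with and without glucose, keeping glutamine and cystine and using dialyzed serum. I would try both 10 µM antimycin and the established 100 µM, sample at four and six hours with a viability dye, and keep the mildest treatment that clearly moves the live-cell median.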